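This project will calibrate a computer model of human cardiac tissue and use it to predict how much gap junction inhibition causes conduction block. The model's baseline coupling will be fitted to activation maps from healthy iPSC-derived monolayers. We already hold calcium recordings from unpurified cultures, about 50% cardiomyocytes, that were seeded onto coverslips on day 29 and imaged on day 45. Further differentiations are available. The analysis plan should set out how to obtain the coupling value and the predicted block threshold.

We will base the fit on new sheets replated on day 15 and left on their coverslips until day 45. Unpurified cells dissociated after about day 20 often reconnect poorly, even with ample recovery. Fitting the existing maps directly could build that damage into supposedly healthy coupling and understate the inhibition needed for block.

1. All batches will share one replating day within days 12-18, with at least 10 days before imaging. Undissociated wells will provide day 45 controls.
2. Baseline sheets must show 1:1 capture and unbroken fronts at 60 and 100 bpm.
3. At 100 bpm, traces from two equal regions at least 10 mm apart along the propagation path will be aligned by first peak. Their correlation should reach 0.8, subject to calibration against control noise.
4. After checking velocity and maximum capture rate against controls, we will fit coupling and reduce it in simulation until propagation fails.

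The day 29 preparations will be reported separately. Because the age boundary has limited support, we will also compare replating on days 14, 18 and 24, mapping each on day 45.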